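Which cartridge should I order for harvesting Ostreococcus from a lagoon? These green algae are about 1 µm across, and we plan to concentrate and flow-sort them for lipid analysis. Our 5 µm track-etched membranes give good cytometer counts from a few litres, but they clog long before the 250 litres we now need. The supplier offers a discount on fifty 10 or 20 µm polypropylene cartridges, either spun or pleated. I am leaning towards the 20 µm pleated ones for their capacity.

Hold off on the fifty, and order a few 35 µm pleated polypropylene cartridges to test.

Ten or twenty times the cell width sounds generous, but a rating only describes the big things a filter stops. Your membrane is a thin sheet with separate holes. Those cartridges are tangles of fibre, which can snag very small cells on the way through. At 20 µm you might bring home only half to two thirds of your algae, and pleats do little to prevent that. At 35 µm, the yield of cells this size can be close to what a 5 µm membrane gives.

That guidance has a slim basis in cyanobacteria and may not hold for your alga or brand, so check it as follows.

1. Make up a dilute Ostreococcus culture in seawater medium, and record its volume and cytometer count.
2. Pump portions through your full setup, concentrator included, at the speed you will use at the lagoon. Replicate each cartridge and your existing membrane, using a volume the membrane can handle.
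3. Count each concentrate and calculate R = (concentration out × volume out) / (concentration in × volume in).
4. Work out R for the cartridge divided by R for the membrane, so that you don't blame the cartridge for cells lost in the concentrator. Keep a cartridge that scores about one. If it scores well under that, move up a rating and retest.
5. Measure recovery again with the full 250 litres of lagoon water, since a dirty filter may behave differently from a clean one. Then place the bulk order.

Expect more large plankton in the concentrate, and rely on your sorter for purity. Anyone who needs a clean size cut without sorting will not get it from this cartridge. Cells stuck to particles would also need their own check.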